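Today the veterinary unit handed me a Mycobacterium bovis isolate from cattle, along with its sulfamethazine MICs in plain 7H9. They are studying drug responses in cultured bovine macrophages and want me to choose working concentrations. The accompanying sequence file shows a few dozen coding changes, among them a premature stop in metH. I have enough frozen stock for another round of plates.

First I must repeat the MICs three ways, beside a MetH-intact isolate: without B12, with B12 (starting at 1 µM), and with B12 plus 1 mM methionine. Lacking MetH, this isolate depends on MetE, which B12 represses. Macrophages probably supply the vitamin that 7H9 omits, so folate could become trapped and much less drug might suffice. If drug-free wells grow, a mutant-specific drop that persists with methionine would support this over simple starvation. I am extrapolating from M. tuberculosis, so these plates must show whether it applies.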